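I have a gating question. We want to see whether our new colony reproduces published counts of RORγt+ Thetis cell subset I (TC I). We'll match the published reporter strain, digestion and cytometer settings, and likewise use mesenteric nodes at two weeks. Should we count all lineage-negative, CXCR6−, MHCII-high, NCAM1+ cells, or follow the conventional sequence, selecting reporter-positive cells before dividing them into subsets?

The conventional sequence rejects candidates on a single measurement, which tends to lose real but uncharacteristic cases. A sequencing depth filter can likewise drop a true deletion and leave a patient's genotype incomplete. Your cells will suffer this, since TC I are low enough in RORγt for 40–50% to miss the gate. Anyone wanting their total needs your first option.

But an omission misleads only when the question includes what was omitted. Yours concerns agreement with counts of RORγt+ cells, and reporter-negative cells belong on neither side of that comparison. Including them would make an identical colony look nearly twice as rich.

Use the conventional sequence with the published boundaries, and report the result under the same name, RORγt+ TC I.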